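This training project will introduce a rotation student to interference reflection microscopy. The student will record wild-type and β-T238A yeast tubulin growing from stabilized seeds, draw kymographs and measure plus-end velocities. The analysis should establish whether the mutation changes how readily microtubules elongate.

β-T238A nucleates excessively at concentrations suited to wild type, so matched chambers will not yield comparable velocities. It is measurable at roughly one third of those concentrations, where wild type does not grow.

The student will therefore first dilute pure mutant stepwise from the wild-type range to well beneath it, alongside a wild-type control. Each protein will then be measured at several concentrations where its seeds elongate cleanly, and fitted separately to velocity = slope × concentration + intercept. With no shared range, the reported comparison will be between the two slopes.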